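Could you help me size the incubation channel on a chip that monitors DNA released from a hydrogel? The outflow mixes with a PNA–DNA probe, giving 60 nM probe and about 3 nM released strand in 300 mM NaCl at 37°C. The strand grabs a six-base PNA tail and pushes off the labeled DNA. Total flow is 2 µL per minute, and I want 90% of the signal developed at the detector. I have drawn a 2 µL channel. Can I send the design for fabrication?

Your signal appears as incoming DNA replaces strong PNA–DNA pairs, which probably explains why this exchange runs far slower than all-DNA rules predict. The rate does not level off at six toehold bases. It climbs through ten, where it only approaches 10⁵ M⁻¹s⁻¹.

First, extend the tail to ten bases. Next, calculate residence time as 2.3/(k × probe concentration), giving about six minutes at best and 21 minutes at 3 × 10⁴ M⁻¹s⁻¹. Multiplying the latter by your flow calls for roughly 45 µL. Other sequences may behave differently, so record a cuvette time course before fabrication.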